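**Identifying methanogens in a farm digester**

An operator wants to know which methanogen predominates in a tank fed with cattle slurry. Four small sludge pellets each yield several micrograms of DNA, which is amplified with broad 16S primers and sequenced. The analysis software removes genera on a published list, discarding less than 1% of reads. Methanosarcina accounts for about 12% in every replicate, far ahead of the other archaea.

The usual approach accepts organisms that survive filtering and suit the habitat. Its flaw emerges when sample DNA is scarce: methanogens can enter during extraction and slip past lists based on bacteria, making controls that detect archaea necessary.

These pellets, however, yielded micrograms of DNA, which overwhelms trace reagent background. That background cannot reasonably explain 12% of every library, so the ordinary reading holds. Average the replicate proportions, rank the methanogens, and report Methanosarcina as the most abundant one detected in the tank. Its origin needs no special investigation.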